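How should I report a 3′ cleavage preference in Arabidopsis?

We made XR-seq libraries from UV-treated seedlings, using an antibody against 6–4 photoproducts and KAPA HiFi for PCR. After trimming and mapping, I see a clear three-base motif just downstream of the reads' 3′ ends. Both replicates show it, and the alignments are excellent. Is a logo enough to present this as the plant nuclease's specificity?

Best answer: First compare that motif with your 3′ adapter's start. KAPA HiFi can amplify fragments lacking that adapter by priming on similar insert bases. Trimming deletes those bases, moving the apparent cut toward the lesion and leaving a false downstream motif.

For each read length, measure how often the next three genomic bases, on the read's strand, match the adapter's first three. Divide by the product of their background frequencies. If matches are enriched, especially in short reads, remove matching reads of all lengths, exclude matching background sites, and redraw your logo.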